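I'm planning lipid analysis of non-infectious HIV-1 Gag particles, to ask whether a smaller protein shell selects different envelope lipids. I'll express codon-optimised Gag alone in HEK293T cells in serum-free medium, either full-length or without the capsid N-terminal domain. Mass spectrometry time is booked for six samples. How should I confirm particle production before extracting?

Your experiment needs one kind of object, but the customary test, a Gag band from filtered medium spun through sucrose, pools everything that sediments. Any pooled readout flatters the component you had in mind, because other contributors are silently added to it.

Leaf biochemistry offers an example. The level at which carbon-13 labelling of malate flattens out overestimates how much malate serves photosynthesis, probably because slower, unrelated pools become labelled as well. A reproducible plateau is still just an upper limit.

Your band would likewise be an upper limit on Gag in particles. If the rest rides on cell membrane, you could mistake the lipids of debris for those of an altered envelope.

Your particular deletion can pellet strongly, even visibly by Coomassie, with no recognisable particles formed. Shedding of aggregated Gag on vesicles is probably why, although the evidence is qualitative. So don't assume that the shell can do without this domain.

Arrange thin-section electron microscopy first. Fix both cultures and an empty-vector control around 48 hours after transfection. Full-length Gag should give dense spheres near 100 nm. If the mutant shows only broad membrane patches, image its pellet too, and extract it as a particle sample only if particles are there.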